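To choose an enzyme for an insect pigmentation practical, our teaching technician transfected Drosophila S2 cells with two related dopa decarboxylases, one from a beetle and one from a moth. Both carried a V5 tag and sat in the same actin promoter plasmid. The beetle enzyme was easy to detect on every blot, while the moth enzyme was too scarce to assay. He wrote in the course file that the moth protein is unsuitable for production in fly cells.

That verdict reaches beyond the blots, which show only that the moth enzyme does poorly in this plasmid. Vectors do not necessarily handicap related inserts equally, and a protein that looks hopeless in one may match its relative in another. Further blots of the existing constructs could never distinguish these possibilities.

He should find another S2 expression vector with a different 5′ untranslated leader and subclone both genes, keeping V5 and the bases immediately around each start codon as they are. Moving the beetle gene too separates a general boost from a selective rescue. Old and new constructs should then be tested together, from two or more DNA preparations apiece, with serial lysate dilutions to check that the signals are measurable.

The deciding quantity is the loading-corrected moth/beetle ratio in each vector. If it climbs to about one, the course file needs correcting. If it remains low, a cause within the moth sequence becomes likelier. Support for this effect is slim and may not extend to insect cells, so rescue is not assured. For now, the entry should name the plasmid tested.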